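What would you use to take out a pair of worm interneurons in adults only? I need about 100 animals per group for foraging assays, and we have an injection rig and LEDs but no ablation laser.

I'd use miniSOG, which kills the cells expressing it by generating reactive oxygen under blue light. You choose the timing, can treat whole plates with an LED, and need no added cofactor. Use membrane-targeted PH-miniSOG, which is more efficient than the mitochondrial version.

Check the CGC for an existing strain first. Otherwise, inject it under a promoter specific to your pair at roughly 20 to 50 ng/µl, with a red fluorescent marker in the same cells, and keep two or three lines. Confirm specificity in adults, and use a Cre or FLP intersection if no single promoter is clean. At 100 animals per group, integrating is worthwhile because mosaic animals may keep one neuron. Raise them in the dark.

Illuminate young adults at 450 to 470 nm, starting around 2 mW/mm² measured at the agar. Pilot 2, 5 and 10 minutes with the lid off, watch for heating, and use the shortest exposure that reliably kills both cells. A filter paper ring soaked in 100 mM copper chloride keeps worms in the beam. Return them to food and assay about 24 hours later, once the effects of the light itself have faded.

Confirm the kill in about 20 animals per batch, looking for lost or rounded cell bodies and fragmented processes, since dimming alone can be bleaching. Compare transgenic and nontransgenic animals, each with and without light, over at least three days. In touch neurons, miniSOG can impair crawling even in the dark, though this is inconsistent and may not apply to your pair. Check the two dark groups in your foraging assay first, since an already impaired control could hide the effect of ablation. If they differ, try an independent or lower-expressing line.

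If silencing would answer your question, HisCl1 is easier and avoids light damage. Express it in the pair, put adults on 10 mM histamine for about 30 minutes, and include histamine in the assay plates. It reverses within a couple of hours and is better if you need day 1 adults or worry about compensation. Include nontransgenic worms on histamine as a control. Split caspase also kills well, but it needs inducible expression to be adult-specific, so I'd keep it as the fallback.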